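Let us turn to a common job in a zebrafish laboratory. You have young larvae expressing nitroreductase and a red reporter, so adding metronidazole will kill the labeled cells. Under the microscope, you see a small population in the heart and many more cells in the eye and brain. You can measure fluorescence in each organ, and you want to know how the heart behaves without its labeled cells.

The signal each organ loses depends on its drug exposure as well as its transgene expression. A bath exposes them all. Inject into the caudal vein instead, and you can deplete the heart without detectably dimming the retina. Won't the dose be too dilute? Eventually it may be, but it passes through the heart before dispersing. Can't it enter nervous tissue? It can, though perhaps at too low a level to ablate. So find the lowest effective dose and compare both organs with vehicle-injected controls. The evidence covers just one driver in young larvae, so check the brain yourselves.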